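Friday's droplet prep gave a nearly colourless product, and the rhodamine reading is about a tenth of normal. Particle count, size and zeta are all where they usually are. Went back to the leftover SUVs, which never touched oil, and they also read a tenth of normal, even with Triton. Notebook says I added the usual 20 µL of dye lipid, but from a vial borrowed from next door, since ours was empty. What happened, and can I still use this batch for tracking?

The borrowed vial was most likely about ten times more dilute than yours, for example 0.1 rather than 1 mg/mL. The SUVs were already dim, which clears the droplet step, and Triton rules out self-quenching. Normal count, size and zeta suggest you made ordinary vesicles with less label.

Check the vial's label and ask whether it was a working dilution. Confirm the fluorophore too, since a different dye could read weakly at your settings. If in doubt, dilute some in methanol and take an absorbance spectrum. Lissamine rhodamine PE peaks near 560 nm, and a 1 mg/mL stock diluted 1:200 should read roughly 0.3 in a 1 cm cell. A tenth of that means dilute or degraded stock, while a normal reading points to a pipetting slip, such as 2 µL instead of 20.

You can probably still use the batch for tracking, provided it is the right dye and you only need positions. Record a full-length trial movie at your usual frame rate and see whether the software holds onto vesicles to the end. Try binning or modestly higher illumination before longer exposures, which blur motion. Small vesicles will drop out first, so compare the tracked sizes with an earlier batch, and don't use your old calibration to convert brightness into concentration.

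If they're too faint, use phase contrast for giant vesicles, or stain an aliquot with a membrane dye such as MemGlow. For tracking in cells or against high background, remake the batch from fresh SUVs, with the dye volume calculated from the measured stock concentration.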